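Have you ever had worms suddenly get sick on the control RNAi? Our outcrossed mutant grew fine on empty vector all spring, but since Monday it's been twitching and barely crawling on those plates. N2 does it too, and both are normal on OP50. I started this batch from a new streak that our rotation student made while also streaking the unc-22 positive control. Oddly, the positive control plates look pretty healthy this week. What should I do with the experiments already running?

Your empty vector and unc-22 cultures were almost certainly swapped. Twitching in both strains is the classic unc-22 phenotype, and the healthy positive controls supply the other half of the swap. I'd restart any experiment that depends on this batch's vector control.

1. Set aside both streaks and everything seeded from them. Use seeding dates to identify affected experiments, since exposure began before you noticed twitching on Monday.
2. Restreak both clones today from the original glycerol stocks onto carbenicillin or ampicillin plus tetracycline. Check a few colonies, alongside the suspect streaks, by PCR across the L4440 cloning site. Empty vector gives a short product and unc-22 a longer one, and sequencing will confirm identity.
3. For a quick check now, put worms from each set of plates in 1% nicotine. Those with unc-22 knockdown keep twitching, while normal worms become rigidly paralyzed.
4. Exclude data from worms fed the suspect control. Don't simply swap the labels in your records or substitute spring controls. Test clone groups can continue as pilot data, and runs that used only the older streak are fine.
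5. If a long experiment moved onto these plates partway through, keep the observations from before that transfer, but repeat it for the full comparison.
6. Restart with unexposed worms from your OP50 plates. Moving twitchers to clean food won't make them valid controls, because the knockdown persists and can carry into their progeny.

If the fresh vector streak also causes twitching, or PCR shows both products, the frozen stock may be mixed or mislabeled. In that case, get a verified stock or transform sequenced L4440 into HT115. Sequence any test clones streaked in the same session too, since a swap there could be invisible.

Chunk some healthy worms today so you have adults to bleach when the plates are ready. It's an easy slip, so have the student help restreak, with prelabeled plates and one tube open at a time.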